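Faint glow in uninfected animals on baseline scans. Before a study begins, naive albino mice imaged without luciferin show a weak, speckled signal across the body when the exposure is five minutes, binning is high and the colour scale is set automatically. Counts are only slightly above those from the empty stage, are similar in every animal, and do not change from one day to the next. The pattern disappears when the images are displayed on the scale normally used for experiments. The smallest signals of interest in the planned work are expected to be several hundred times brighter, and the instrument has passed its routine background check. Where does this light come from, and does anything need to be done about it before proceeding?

This is normal background, and nothing needs fixing before you proceed. The speckle is mostly camera read noise and dark noise, which the automatic colour scale stretches across its full range when there is nothing bright in the image. The small excess over the empty stage comes from the mice themselves. Fur, skin and traces of food or bedding give off a faint afterglow following exposure to light, and living tissue emits a little light through oxidative metabolism. Five minutes at high binning is sensitive enough to pick these up.

A signal that is barely above the stage, alike in every animal and stable between days is just what a good baseline looks like. With your weakest signals of interest several hundred times brighter, it will contribute less than one percent to the measurement, so there is no reason to change diet, shave the animals or have the instrument serviced.

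A few routine habits will let you put these scans to use:

1. Display study images on a common fixed scale with the minimum just above this background. The scale changes only the picture and has no effect on the measured values.
2. Apply your planned regions of interest to the baseline images and record the calibrated flux. The mean plus three standard deviations is a reasonable working detection threshold for the same region size and acquisition settings.
3. If the study includes uninfected controls given luciferin, use those for the final threshold, since substrate can raise the background slightly. Plotting it as a dotted line on your time courses makes it easy to see when an animal has returned to baseline.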